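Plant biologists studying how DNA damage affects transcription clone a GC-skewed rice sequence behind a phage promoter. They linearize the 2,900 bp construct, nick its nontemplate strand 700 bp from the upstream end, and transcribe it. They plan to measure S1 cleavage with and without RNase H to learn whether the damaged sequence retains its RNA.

The nick gives the displaced strand a free end. That strand can fold back, apparently into ordinary hairpins, so RNase H may expose bare template and increase S1 cleavage. Add the enzymes together and compare with each alone, including unnicked and untranscribed controls. Use an S1 dose that barely cuts a bare nick. Hybrids of 100–200 nucleotides predict a 700 bp band and a 2,000–2,100 bp smear. Evidence for this behavior comes from one region, and the rice flap might simply reanneal, so also test for an RNase H-sensitive S9.6 supershift.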